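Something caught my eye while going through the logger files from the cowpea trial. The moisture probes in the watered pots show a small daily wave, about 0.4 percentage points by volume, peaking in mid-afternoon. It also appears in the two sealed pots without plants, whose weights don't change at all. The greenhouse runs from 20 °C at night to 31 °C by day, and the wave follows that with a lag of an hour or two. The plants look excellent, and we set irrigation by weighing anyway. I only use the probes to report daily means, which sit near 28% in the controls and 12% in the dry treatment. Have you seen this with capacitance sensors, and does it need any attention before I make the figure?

That's a familiar temperature effect in capacitance sensors, and it needs no correction for your figure. Temperature slightly alters the soil's electrical properties and the probe's response, so the reading rises and falls even when the water content doesn't. Your sealed pots are good evidence, since they show the same wave without plants or any weight change. The lag fits the time the pots take to warm up.

At 0.4 percentage points, the wave is only a fortieth of the 16-point gap between treatments, and daily averaging removes the cycle. Your irrigation is unaffected because you set it by weight.

Go ahead and plot the daily means, using complete 24-hour periods so that a partial first or last day doesn't favour warm or cool hours. Calculate any error bars across pots rather than across logger readings. For the methods, you could write, "Probe readings showed a small daily oscillation (about 0.4 percentage points) that tracked temperature and also occurred in sealed, unplanted pots; values are presented as daily means."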